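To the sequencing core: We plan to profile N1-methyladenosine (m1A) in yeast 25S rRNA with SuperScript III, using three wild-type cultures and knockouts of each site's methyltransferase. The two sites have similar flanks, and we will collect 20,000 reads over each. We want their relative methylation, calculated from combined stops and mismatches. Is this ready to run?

Most people would ask whether the stops really come from m1A, but your knockouts cover that. Our concern is that the ratio uses one site as the yardstick for another. A yardstick brings along the sensitivity of its source, so anything less responsive gets misjudged. Pharmacologists meet this when a respiratory inhibitor dose that suffices in human cancer cells leaves mouse melanoma cells respiring, possibly because the binding site differs.

Here the responsiveness is how often m1A trips the enzyme. SuperScript III sometimes passes it and inserts the correct base, at a frequency that varies by site, with RNA structure the suspected reason. The more readily bypassed site would look undermethylated at any read depth.

Equally methylated sites with similar flanks can give very different signals, so please amend the plan before running it. Matching oligonucleotides won't reliably fix this. Reserve an aliquot of every preparation for nucleoside LC-MS of purified 25S rRNA with an isotope-labelled standard. Each single knockout reports the remaining site, as m1A/A times the adenosines per molecule. Allow about 10% error, confirm that the two add up to the wild-type total, and take your ratio from those occupancies.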